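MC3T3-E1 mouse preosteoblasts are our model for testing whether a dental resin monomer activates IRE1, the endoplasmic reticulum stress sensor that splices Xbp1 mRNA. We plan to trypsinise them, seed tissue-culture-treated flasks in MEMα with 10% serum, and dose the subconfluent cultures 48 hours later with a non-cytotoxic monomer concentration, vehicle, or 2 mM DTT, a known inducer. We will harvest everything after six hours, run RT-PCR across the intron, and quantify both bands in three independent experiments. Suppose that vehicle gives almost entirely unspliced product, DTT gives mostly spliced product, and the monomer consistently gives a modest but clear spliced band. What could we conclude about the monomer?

Xbp1 splicing is a direct readout, because IRE1 is the enzyme that cuts out the 26-nucleotide intron. What we need to settle is whether something other than the monomer could produce the band, or whether the band could appear without splicing.

Handling is one candidate, since trypsinisation and reattachment can stress cells, and preosteoblasts load their endoplasmic reticulum when they secrete collagen. But 48 hours allows ample recovery, and the vehicle cultures share the same medium, density and history. Their almost entirely unspliced product tells us that neither culture conditions nor solvent account for the signal, while DTT shows that the cells and assay respond properly.

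PCR can also complicate the picture. Spliced and unspliced strands can anneal into a heteroduplex that migrates separately, and the shorter product may amplify slightly better. Both could distort the percentage we calculate. However, a heteroduplex needs spliced strands to exist, and preferential amplification needs a spliced template, so neither would create a reproducible difference from vehicle out of nothing. Contaminating genomic DNA retains the intron and could not supply the spliced band either. DTT gives us a reference for where that band belongs.

We might then wonder whether a modest response simply reflects dying cells. The concentration is non-cytotoxic and the exposure is only six hours, which makes that unlikely. A band weaker than with DTT is unsurprising, since DTT disrupts disulfide formation throughout the compartment. The monomer might act indirectly, for example by depleting glutathione, but that would still be IRE1 activation. One time point cannot tell us the peak response, and this readout says nothing about PERK or ATF6, but our question needs neither.

With the same result in three independent experiments, we could conclude with good confidence that the monomer activates IRE1-mediated Xbp1 splicing in MC3T3-E1 cells, modestly at this concentration and at six hours. The planned experiment is sufficient for that reading.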